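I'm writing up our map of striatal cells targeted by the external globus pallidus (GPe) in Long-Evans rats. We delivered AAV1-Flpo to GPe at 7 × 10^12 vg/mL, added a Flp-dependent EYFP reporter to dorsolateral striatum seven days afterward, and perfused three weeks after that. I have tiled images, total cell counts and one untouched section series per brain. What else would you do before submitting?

Show which way the virus went. Totals cannot separate transsynaptic spread from retrograde uptake, and reviewers may assume the massive striatopallidal projection wins. Your conditions actually appear to favor GPe recipients, although labs disagree enough that you should demonstrate it yourself.

Use the untouched series for mu-opioid receptor staining. Match every striosome inside the reporter's spread to an adjoining matrix patch of identical area, and obtain each rat's matrix count divided by its combined count.

Then add two references. Inject 5% FluoroGold at your GPe coordinates, allowing four days or more before perfusion; its fraction should be around one half. Separately label GPe axons, whose boutons should be roughly five times denser in matrix. Require VGAT rather than VGluT1 or VGluT2 to exclude cortical and thalamic fibers.

EYFP following the boutons supports "putative GPe recipients," whereas EYFP following FluoroGold suggests retrograde uptake. Give (1 − EYFP fraction)/(1 − FluoroGold fraction) as a rough maximum retrograde share, stating that it assumes FluoroGold-like sampling and equal reporter function across compartments. Lastly, confirm that your capsid, carrying a constitutive reporter, can label striosomes.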